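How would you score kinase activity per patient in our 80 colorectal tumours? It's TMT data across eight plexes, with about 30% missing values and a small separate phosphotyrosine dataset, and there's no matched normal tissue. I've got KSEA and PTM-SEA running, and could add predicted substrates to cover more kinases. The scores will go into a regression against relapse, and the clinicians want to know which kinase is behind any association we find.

I'd use PTM-SEA with curated kinase sets as the primary score and KSEA as a check. Keep predicted substrates exploratory, because they blur the kinases your clinicians want separated. If you add them, choose cutoffs by substrate overlap and site coverage for each predictor and kinase class. Stricter usually separates kinases better, but start low for GPS 5.0 tyrosine kinases, whose sets tend to converge as you tighten.

Take log2 ratios to the pooled reference, median centre each sample, and centre each site across tumours, which removes the need for normals. Without a reference, centre within plex, provided relapses are reasonably balanced. Keep sites seen in at least six plexes, don't impute whole missing plexes, and require five measured substrates per kinase per patient. Adjust for protein abundance if available. Score phosphotyrosine separately as supporting evidence.

Fit one Cox model per kinase for time to relapse, using standardised continuous scores and Benjamini-Hochberg correction. Account for plex and adjust for stage, then MSI status and purity as events allow, at roughly ten relapses per parameter. Check stromal content for any hit, since it affects both phosphorylation and relapse.

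Before looking at outcomes, group kinases with shared substrates or highly correlated scores, even across families. Name one only if the association holds on its unshared substrates, ideally backed by its activation site. Otherwise, give the clinicians the group, and explain that pinning it on one kinase needs an independent cohort and inhibition experiments, for example in organoids.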